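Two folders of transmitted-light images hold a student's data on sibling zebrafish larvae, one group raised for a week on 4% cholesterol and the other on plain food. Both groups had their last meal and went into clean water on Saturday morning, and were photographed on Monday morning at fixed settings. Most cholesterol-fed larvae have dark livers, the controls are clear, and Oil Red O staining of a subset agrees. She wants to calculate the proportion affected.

Adjusting her count upward for hidden responders would overstate the effect. Droplets darken a liver by scattering light, and that darkness becomes consistent over about two days without food. Counts therefore run low when larvae are scored fed or after only one day. Saturday morning to Monday morning is already about 48 hours, so that source of undercounting is absent, and the clear controls argue against starvation alone. The ordinary calculation follows: divide dark livers by larvae scored for each diet, and report the proportions as fasting-associated steatosis at 48 hours.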